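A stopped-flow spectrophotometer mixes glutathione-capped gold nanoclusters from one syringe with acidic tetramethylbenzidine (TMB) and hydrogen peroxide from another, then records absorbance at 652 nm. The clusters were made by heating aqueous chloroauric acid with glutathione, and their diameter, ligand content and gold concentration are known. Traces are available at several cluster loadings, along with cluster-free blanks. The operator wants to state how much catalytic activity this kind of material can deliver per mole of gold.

Quoting these traces as the material's capability would understate it roughly thirtyfold. To see why, start from Beer's law, A = εlc, where c is the concentration of oxidized TMB, ε its molar absorptivity and l the path length. At early times and fixed substrate concentrations, dc/dt = v₀ + k[Au], where v₀ is the uncatalyzed rate. The activity per gold is therefore

k = (sample slope − blank slope) / (εl[Au]).

This removes the optics, background and loading, but k still depends on how the clusters formed. An unadjusted mixture grows them near pH 2, whereas growth near pH 10 gives a far larger k. Diameter and ligand content barely differ, so normalizing by either cannot recover the difference.

It follows that the synthesis itself must change. Add seven equivalents of NaOH per gold, confirm about pH 10, and only then heat at 70 °C for 24 hours. Purify, and measure both preparations at matched gold with 1 M peroxide near pH 3. The ratio of corrected slopes then equals the ratio of k values. Check that ratio yourself, since the evidence is narrow and pH 10 is not a proven optimum.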